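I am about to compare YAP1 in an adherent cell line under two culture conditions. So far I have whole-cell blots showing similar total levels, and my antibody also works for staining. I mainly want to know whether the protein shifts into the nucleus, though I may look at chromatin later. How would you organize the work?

Begin with conventional nuclear and cytoplasmic fractions, and stain parallel cultures. If they agree, you have your localization answer. Do make that comparison, because YAP1 leaks during extraction in some laboratories and much less in others, for reasons still unknown. Retained histones cannot exclude it.

Switch to DSP crosslinking if stained nuclei are bright but the blot is mostly soluble, or when you move on to harshly washed chromatin.

Rinse the living cells and incubate for 30 minutes at room temperature in PBS with freshly diluted 1 mM DSP. Add Tris pH 8.0 to 30 mM for 15 minutes and rinse again. Extract in detergent buffer with 6 M guanidine hydrochloride, protease inhibitors and RNase. Tethered YAP1 survives this, whereas most background protein, actin included, is removed. Centrifuge cold for 10 minutes at 15,000 × g and rinse the pellet five times in PBS. Only then introduce DTT, sonicating in LDS buffer and heating for 10 minutes at 70°C to cleave DSP.

Validation is mostly qualitative, so run an uncrosslinked control and check actin depletion yourself.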